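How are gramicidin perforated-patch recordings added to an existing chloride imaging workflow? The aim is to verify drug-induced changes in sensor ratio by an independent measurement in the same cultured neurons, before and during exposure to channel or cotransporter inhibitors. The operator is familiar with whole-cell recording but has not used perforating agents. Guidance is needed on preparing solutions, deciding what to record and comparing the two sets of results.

Use gramicidin recordings to measure the GABA-A reversal potential while imaging the same neuron. The pores pass monovalent cations but not chloride, so this gives an independent estimate of intracellular chloride.

- Prepare a fresh stock daily at 20 to 50 mg/mL in DMSO. Dilute to 20 to 50 µg/mL in prefiltered 140 mM KCl and 10 mM HEPES, adjusted to pH 7.2 and about 290 mOsm. Sonicate briefly, do not refilter, and replace every two hours.

- Fill the tip of a 3 to 5 MΩ pipette with gramicidin-free solution, then backfill. Approach with minimal pressure, since escaping gramicidin hinders sealing. Allow 15 to 40 minutes for access to stabilize, ideally below 50 MΩ.

- Include about 20 µM Alexa Fluor 594. Dye entering the soma, or reversal jumping toward 0 mV, indicates rupture and ends the recording.

- Use HEPES-buffered saline with 0.5 µM TTX to minimize bicarbonate current and spiking. Puff 10 to 50 µM muscimol onto the soma for 20 to 50 ms at five voltages bracketing reversal, about 30 seconds apart. Hold near reversal between puffs, and correct voltages for series resistance.

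- Collect two stable baselines, then repeat after 10 to 20 minutes in inhibitor, such as 10 µM bumetanide for NKCC1 or 10 µM VU0463271 for KCC2. Include time-matched vehicle controls and washout where possible.

- Record membrane potential in current clamp before and during wash-in. A blocker that depolarizes the cell above chloride reversal may raise chloride through unblocked routes. Voltage clamp would hide this, so test the link by repeating at a fixed voltage.

Convert reversal potentials to chloride with the Nernst equation, and plot each cell's change against its somatic ratio change, taken just before the puffs. Use several cultures and calibrate the sensor if absolute agreement matters. A ratio change without a reversal shift suggests pH or drug fluorescence. Before blaming either for a rise, repeat the imaging in about 8 mM external chloride, substituting gluconate. A rise that disappears supports influx, though substitution can itself shift pH. Unpatched neighbors show whether recording itself disturbs chloride.

VU0463271 in mature neurons makes a good first experiment because it should shift reversal clearly positive. If a test drug blocks GABA-A receptors, as furosemide and several chloride channel blockers can, try glycine puffs, provided a usable response persists in the drug.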